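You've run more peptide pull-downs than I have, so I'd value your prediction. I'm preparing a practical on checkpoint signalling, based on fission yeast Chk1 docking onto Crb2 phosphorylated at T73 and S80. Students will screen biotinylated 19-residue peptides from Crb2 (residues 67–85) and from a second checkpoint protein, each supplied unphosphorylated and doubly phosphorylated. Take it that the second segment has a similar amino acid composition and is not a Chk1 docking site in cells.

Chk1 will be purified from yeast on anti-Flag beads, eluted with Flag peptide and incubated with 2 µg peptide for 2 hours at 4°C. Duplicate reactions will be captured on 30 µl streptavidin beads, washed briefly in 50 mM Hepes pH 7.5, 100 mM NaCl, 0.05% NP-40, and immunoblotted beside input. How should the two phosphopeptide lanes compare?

I'd expect a clear Chk1 band with phosphorylated Crb2, and little or none with the second phosphopeptide, much like the unphosphorylated lanes.

Could phosphate charge alone hold Chk1 on the beads? Let me think. Two micrograms is roughly a nanomole, giving at most a few tens of micromolar in the bead bed. That suits a real docking interaction, but generic attraction to two phosphates should be far weaker in 100 mM NaCl and dissociate during even brief washes. Stable binding needs the right phosphate spacing and neighbouring residues, which similar composition doesn't supply. So your students should see that docking requires both phosphorylation and the Crb2 sequence.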